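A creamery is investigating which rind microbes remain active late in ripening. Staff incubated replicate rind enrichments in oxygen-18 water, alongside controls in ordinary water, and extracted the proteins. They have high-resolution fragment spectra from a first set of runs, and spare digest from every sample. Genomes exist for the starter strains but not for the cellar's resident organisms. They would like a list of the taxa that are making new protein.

The usual approach to missing genomes is to predict peptides de novo, search them all, and trust decoys to remove mistakes. Its flaw is that some mistakes fit the spectra better than the truth does.

A spectrum rarely records every backbone cleavage. Across the gaps, software guesses residues that add up to the right mass, producing variants fitted to the observed peaks. Decoys have no such advantage. A variant can thus displace the real peptide, pass error control, and credit the label to the wrong organism or none. Removing it afterward does not reinstate the loser. Removing it beforehand does, which can more than repay the correct sequences lost to a strict cutoff. The procedure follows from this.

1. Heavy labeling defeats sequence prediction, so run Casanovo on the controls. Mix heavily labeled digests equally with unlabeled peptides and remeasure them to supply reference identifications.
2. Pool the predictions and retain those above 0.99. This is the decisive step.
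3. The entries are already peptides, so search with cleavage disabled, at a 1% false discovery rate. Measure incorporation with MetaProSIP.
4. Trimming old results cannot reveal freed spectra, so repeat the entire search at several cutoffs and inspect changed assignments. Select the cutoff giving the most labeled peptides that appear in at least two samples and match proteins of plausible rind organisms.
5. Add tryptic peptides from an absent organism to the database. Estimate the false discovery proportion as E(1 + 1/r)/(T + E), with E foreign identifications, T target identifications, and r the database's foreign-to-target ratio. Aim near 1%. Near-correct variants escape this check, so also track the share matching no reference.
6. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides each. Run similarity searches on labeled peptides with missing or surprising assignments.

Support comes only from defined or enriched communities, so rely on step 4 for your own cutoff. Rare residents may still be missed.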